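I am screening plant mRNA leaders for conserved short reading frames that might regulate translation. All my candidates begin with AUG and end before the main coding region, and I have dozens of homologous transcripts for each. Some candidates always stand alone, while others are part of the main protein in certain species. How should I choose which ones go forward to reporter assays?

Choose by how often each candidate is fused. Dropping everything fused in distant species loses real regulators, whose splice variants can make about a quarter of homologs look that way.

Among transcripts matching both reading frames, count those whose upstream match lies inside the largest ORF, in any frame. Divide by the total, which must be at least ten. Do the same for established regulators, check that they fall below 0.3, and then set aside candidates at or above that value. This boundary is empirical, and only one regulatory family supports its upper range.

Next, require conservation of the same peptide region across three or more orders, with median pairwise Ka/Ks under 0.5 using one sequence per order. Consult protein and isoform records, and mark survivors with widespread fusions as unresolved but worth assaying.

Compare each native leader with a frameshifted version that preserves the start and stop, correcting for transfection and reporter mRNA. Increased translation in the mutant supports sequence-dependent repression, whereas no change cannot exclude conditional regulation.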